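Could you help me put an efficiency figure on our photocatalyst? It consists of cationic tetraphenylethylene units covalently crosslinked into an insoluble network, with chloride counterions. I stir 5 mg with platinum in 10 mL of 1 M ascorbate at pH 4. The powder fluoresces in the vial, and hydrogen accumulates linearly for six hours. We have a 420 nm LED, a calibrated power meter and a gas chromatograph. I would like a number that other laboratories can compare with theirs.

Most people would first measure an apparent quantum yield, and that is the right choice here. Molar ascorbate can switch off small cationic emitters by dissolving their aggregates, making added iodide necessary. Your units are held in place by covalent crosslinks, so exchanging chloride cannot release them into solution. Keep your present medium.

1. Measure the LED power P, in watts, at the sample position through an aperture that defines the illuminated area.
2. Calculate the incident photon flow in moles per second as Pλ/(hcNₐ), with λ in metres. At 420 nm, each watt supplies about 3.5 µmol of photons per second.
3. Purge the suspension, illuminate with steady stirring, and fit the linear hydrogen trace to obtain r in moles per second.
4. Calculate the percentage yield as 100 × 2r divided by the photon flow. The factor of two counts the electrons needed per hydrogen molecule.
5. Repeat with three independent suspensions, including dark and polymer-free blanks.

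Report wavelength, irradiance, geometry, loadings and donor concentration. Call the result apparent, because it counts incident photons, including those scattered or transmitted.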